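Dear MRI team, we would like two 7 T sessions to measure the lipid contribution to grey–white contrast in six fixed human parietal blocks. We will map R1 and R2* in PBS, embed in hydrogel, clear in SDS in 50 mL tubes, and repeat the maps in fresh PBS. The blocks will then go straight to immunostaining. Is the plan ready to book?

Thank you for the details. Your subtraction depends on the treatment taking away one thing and sparing the rest. Interventions are seldom so tidy, and whatever else they damage gets added to the target's account. Enzymologists see this pattern in phospholipase D1, where an alanine introduced to block phosphorylation reportedly leaves the enzyme inactive altogether. Nobody knows why, but its failure to respond then says little about phosphorylation.

What your treatment fails to spare is tissue volume. Cleared blocks can reach about three times their starting volume and remain swollen in PBS, so matching the buffer does not match water content. Expect almost no contrast, probably in part because the remaining material is diluted. You would be tempted to conclude that lipids made nearly all of it.

Those two scans cannot support that conclusion, so please book a third before staining. Equilibrate the blocks in 47.5% 2,2′-thiodiethanol until volumes and rates stop changing, and check grey and white volumes against baseline. Contrast may partly recover, though how much is poorly established. Because the solvent also changes relaxation, include a vial of medium every time, and report the fraction lost in each medium separately for R1 and R2*.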